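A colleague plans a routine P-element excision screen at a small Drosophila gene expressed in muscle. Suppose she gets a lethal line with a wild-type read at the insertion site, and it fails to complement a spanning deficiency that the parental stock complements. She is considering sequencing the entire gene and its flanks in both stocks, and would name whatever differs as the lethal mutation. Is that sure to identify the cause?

**Review**

No, although it is a workable way to find candidates. Had she relied on the local read, she would have called the excision precise and might have discarded a useful allele. Her cross places the lethality within the deficiency, so the line deserves the work.

Lethal excisions with clean sites can harbor tiny indels 1–2 kb away, though the evidence comes from a single insertion at *acal*. Even there, the indels might be bystanders to another lesion in the region. Her search could likewise find the cause, a harmless variant or nothing.

She should first test independent alleles and mutations in adjacent genes. She should then read about 5 kb from homozygous embryos, including all normal-sized products, and compare it with the parent, background strain, reference and other alleles. If nothing is unique, widening the window is the first thing to try. Transgenic rescue would implicate the region in the construct, but would not single out particular bases.

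She should proceed, confirm any difference by independent PCR, and report it as a candidate lesion.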